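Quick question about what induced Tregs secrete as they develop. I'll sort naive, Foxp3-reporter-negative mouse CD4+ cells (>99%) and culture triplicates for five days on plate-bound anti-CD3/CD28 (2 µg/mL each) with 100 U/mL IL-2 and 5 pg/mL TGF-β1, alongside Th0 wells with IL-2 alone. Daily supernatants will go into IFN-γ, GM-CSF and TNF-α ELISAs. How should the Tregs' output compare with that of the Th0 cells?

The comparison depends on whether your cells actually become Tregs. The standard induction protocol was built on naive mouse CD4+ cells like yours, so the starting material is right. It relies, though, on sustained TGF-β signalling during activation, usually from about 2 to 5 ng/mL. Your 5 pg/mL is a thousandth of the usual 5 ng/mL, or about 0.2 pM. Substantial Foxp3 induction generally needs roughly 0.1 ng/mL or more, so you would be at least twentyfold short of even that.

Could serum make up the difference? It does contain TGF-β, but mostly in latent form, and your Th0 wells would receive the same amount. Its small active fraction could equal or exceed your addition. Your sort also leaves almost no existing Tregs for IL-2 to expand, so both conditions will essentially be activated conventional T cells, probably with no more than a few percent expressing Foxp3.

As written, I would expect nearly overlapping curves, with TNF-α appearing early and GM-CSF and variable IFN-γ building over the following days in both sets of wells. That would tell you nothing about what Tregs secrete. Check whether pg is a typo, use 2 to 5 ng/mL, and confirm reporter induction around days three and five. At that dose, I would expect much less IFN-γ, probably less GM-CSF, and a smaller reduction in TNF-α relative to Th0. Because the supernatant also includes output from unconverted cells, use intracellular staining alongside Foxp3, or sort and restimulate, before attributing any remaining cytokine to the Tregs.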